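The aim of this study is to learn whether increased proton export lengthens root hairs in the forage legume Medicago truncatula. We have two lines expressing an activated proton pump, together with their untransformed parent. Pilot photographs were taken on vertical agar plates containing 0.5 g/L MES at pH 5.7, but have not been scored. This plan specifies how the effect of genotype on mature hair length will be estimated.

**Design.** A comparison on the pilot medium alone could give the wrong sign. Activated roots can acidify weakly buffered agar enough to shorten their own hairs. Each genotype will therefore grow concurrently with 0.5 g/L MES and with 10 mM MES (2.13 g/L monohydrate). Both media will be adjusted to pH 5.7 with KOH and matched for potassium.

**Analysis.** We will measure several hundred hairs per group at a single seedling age and average them by plate. The model will be length = genotype + buffer + genotype × buffer, with the interaction as the primary test. Each line's difference from the parent will be reported separately for each medium, because pooling could cancel opposite effects.

**Interpretation.** A deficit that disappears or becomes an advantage at 10 mM will be read as evidence of medium acidification. Longer hairs will not be taken as proof of wall loosening.

**Checks.** The 10 mM level comes from limited Arabidopsis evidence. We will check pH beside the roots and, if it still falls, test more MES while verifying normal parental growth.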